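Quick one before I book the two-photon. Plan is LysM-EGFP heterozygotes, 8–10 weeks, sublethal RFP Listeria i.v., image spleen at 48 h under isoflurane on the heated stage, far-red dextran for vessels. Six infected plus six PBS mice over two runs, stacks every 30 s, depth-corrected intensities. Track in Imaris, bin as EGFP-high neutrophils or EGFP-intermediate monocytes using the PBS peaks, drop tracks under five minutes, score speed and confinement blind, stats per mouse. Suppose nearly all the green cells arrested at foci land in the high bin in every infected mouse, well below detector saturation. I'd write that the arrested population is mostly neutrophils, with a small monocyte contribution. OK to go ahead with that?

Consider what a monocyte goes through in the 48 hours before we image it. It leaves the marrow, enters an infected spleen, meets interferon gamma and bacterial products, then stops at a focus and becomes an activated phagocyte. Its EGFP reports activity at the lysozyme locus, which can change with exactly that transition. It may also enlarge and swallow green neutrophils. Meanwhile, immature neutrophils released in a hurry need not match the brightness of resting ones.

Our bins come from PBS mice, whose cells have experienced none of this. An activated monocyte could therefore land in the high bin, and the cells arrested at foci are the likeliest to have shifted. Since substantial monocyte recruitment is expected by two days of Listeria infection, a nearly empty intermediate bin could mean either that monocytes are scarce or that they have brightened. Seeing it in every mouse does not separate those explanations, because the same shift would occur in each.

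The optical worries are weaker. Staying below saturation rules out clipping that merges the peaks, and depth correction addresses shallow cells looking brighter. The heated stage limits arrest caused by cooling, while thirty-second stacks and a five-minute cutoff should retain stationary cells well. We can reasonably trust that bright green cells arrest, but their identity remains open.

Book the microscope, but add one identity check before writing that sentence. We should fix the imaged spleens to preserve EGFP and stain sections for Ly6G, with CD11b and Ly6C, asking what fraction of the bright cells inside foci are actually neutrophils. Until then, we can call them arrested EGFP-high myeloid cells. They may prove to be mostly neutrophils, but I am fairly confident that the PBS bins carry a serious risk of undercounting monocytes.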